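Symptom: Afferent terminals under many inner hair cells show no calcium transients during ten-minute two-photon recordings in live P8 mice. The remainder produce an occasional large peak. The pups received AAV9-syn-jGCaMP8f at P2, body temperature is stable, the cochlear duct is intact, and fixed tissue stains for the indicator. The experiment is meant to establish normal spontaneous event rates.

Likely cause: The terminals contain too little indicator, so only large transients rise above noise. Counts can be roughly tenfold below transgenic values. Staining does not demonstrate sufficient live brightness.

Remedy: Repeat the measurement in Snap25-GCaMP6s mice, or use NeuroD1-Cre with Cre-dependent GCaMP6f. Sufficient expression matters more here than sensor generation. Report existing rates as lower bounds, since restricting analysis to labelled terminals cannot retrieve lost peaks.

Check: This explanation has not been tested on its own. Plot each terminal's rate against resting fluorescence and noise. Quieter traces from dimmer terminals point towards missed events.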